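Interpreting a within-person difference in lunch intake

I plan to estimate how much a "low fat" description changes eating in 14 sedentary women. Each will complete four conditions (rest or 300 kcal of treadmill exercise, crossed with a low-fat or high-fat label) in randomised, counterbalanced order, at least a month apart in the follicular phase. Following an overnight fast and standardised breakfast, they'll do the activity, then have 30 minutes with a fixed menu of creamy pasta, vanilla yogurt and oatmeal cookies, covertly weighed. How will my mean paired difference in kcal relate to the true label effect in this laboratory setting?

Each woman supplies her own comparison, so stable differences in appetite and body size cancel. The fixed menu separates the description from the food itself, while breakfast and cycle phase are standardised. Counterbalancing distributes familiarity with the meal across both labels.

One possible distortion is that participants recognise the same food under different descriptions and discount the label or guess the purpose. To bias the estimate materially, earlier visits would have to change the label response in a fair proportion of the women. A month between meals makes close sensory comparison difficult, and covert weighing reduces the incentive to adjust intake for the investigator. Substantial carryover is therefore unlikely, and a final debriefing can check for suspicion. Ordinary scepticism about a label is part of the effect being measured.

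Another possibility is a ceiling imposed by the meal. Thirty minutes is enough for most people to finish lunch, so this would compress the difference only if women regularly exhausted the food. With portions served in excess, it should matter little.

Precision is the practical limit. As a rough illustration, if each woman's label difference, averaged across rest and exercise, has a standard deviation of 150 kcal, the standard error is about 40 kcal. The 95% interval would then extend about 85 kcal either side of the estimate, so a small effect could be missed or appear with the wrong sign.

The mean paired difference should be an approximately unbiased estimate of the true label effect in this setting, with no particular reason to expect inflation or attenuation. It should be calculated as low-fat minus high-fat intake, averaged over the two activities within each woman, with an interval based on those 14 values. It describes the low-fat description relative to the high-fat one for this lunch.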